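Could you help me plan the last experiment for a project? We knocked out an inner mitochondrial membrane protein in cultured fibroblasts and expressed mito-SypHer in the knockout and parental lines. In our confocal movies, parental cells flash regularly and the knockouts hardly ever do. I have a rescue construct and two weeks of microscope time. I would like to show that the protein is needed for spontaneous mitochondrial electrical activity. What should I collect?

Your claim is about voltage, but your probe reports pH. A flash is the matrix alkalinization that accompanies a transient depolarization, and a knockout can nearly abolish that response while depolarizing as often as ever. More SypHer movies cannot tell you whether this has happened. You need to find the events in a voltage channel.

1. Load the SypHer cells with TMRM, starting at 20 nM. At 37°C, image both probes concurrently, exciting SypHer at 488 nm and TMRM at 561 nm, at least once per second. Both lines need polarized mitochondria, adequate TMRM signal and enough SypHer range.

2. Using TMRM alone, mark abrupt, reversible losses of fluorescence. Derive the threshold from your baseline noise, and count each synchronously depolarizing region once. Afterwards, use SypHer to exclude focus shifts.

3. Read SypHer in each marked region. An event is coupled if the signal rises above noise within about one frame of the drop. The recoveries need not match.

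4. For each cell, calculate depolarizations per minute and coupling, which is coupled events divided by all depolarizations. A cell without events has zero frequency and undefined coupling. Gather roughly 60–200 depolarizations per line over at least three experiments.

5. Compare the measures separately. A lower frequency would support a role in initiating events. Normal frequency with low coupling would instead implicate the pH response, without identifying the molecular cause.

6. Express your rescue construct and recalculate both measures, bearing in mind that rescue may be partial. Check cell health too, since apoptotic stress reduces coupling before cytochrome c is released.

Results differ between laboratories, so test the approach on your untreated parental cells first. Their coupling should be around 90% or higher before you interpret the knockout.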